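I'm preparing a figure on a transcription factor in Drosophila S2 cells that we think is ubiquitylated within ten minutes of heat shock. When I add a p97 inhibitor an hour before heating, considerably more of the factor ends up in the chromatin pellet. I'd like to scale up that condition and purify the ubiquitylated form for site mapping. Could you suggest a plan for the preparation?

Pilot an inhibitor-free preparation before scaling anything up. Your fuller pellet could contain less modified factor, since blocking p97 ahead of a stimulus can suppress new ubiquitylation by more than it preserves. The suspected cause is a drained ubiquitin pool, which proteasome inhibitors can also produce.

Prepare heated and unheated cultures with and without your pretreatment. At ten minutes, denature, treat with nuclease and purify. Calculate ubiquitin per recovered factor relative to unheated vehicle, and scale up the best condition. Results differ among groups, so let this pilot decide for fly cells.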